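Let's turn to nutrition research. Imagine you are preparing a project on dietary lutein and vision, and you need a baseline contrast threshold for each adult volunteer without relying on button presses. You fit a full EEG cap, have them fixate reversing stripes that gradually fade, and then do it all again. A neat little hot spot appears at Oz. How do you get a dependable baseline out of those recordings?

Take the mean of Oz, O1, O2, POz and Iz, after mending any bad channels, and subtract it from every electrode. Yes, your response will shrink. But picture a narrow rock standing in a swell. Measure its surroundings and you learn mostly about the swell. Likewise, Oz's neighbors tell you about the background at Oz, and subtracting locally, which is roughly a Laplacian, cancels it. The whole-head average mostly samples faraway places, so it misses that background and can add muscle activity.

What decides your threshold is z: amplitude at the reversal rate, minus the mean of nearby noise bins, divided by their standard deviation. Lose proportionally more noise than signal, and z goes up, so the point where significance ends can become more repeatable. Read it from the best single electrode, since those five now add to zero.

The advantage may vanish with broad or off-center responses, and it isn't established across days. Before anyone changes their diet, record on separate days and compare reliability under both references. And validate against behavior before claiming anyone sees better.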